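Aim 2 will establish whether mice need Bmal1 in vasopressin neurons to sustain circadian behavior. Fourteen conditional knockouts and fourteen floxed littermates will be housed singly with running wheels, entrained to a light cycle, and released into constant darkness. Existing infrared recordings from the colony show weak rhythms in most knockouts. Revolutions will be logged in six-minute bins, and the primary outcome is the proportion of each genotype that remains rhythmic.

The existing evidence comes from motion sensors, whereas this aim uses wheels. We predict that most knockouts will lose their running rhythm after roughly 10–20 days, which short or pooled records could miss. Recording will therefore last 28 days. Each animal will receive chi-square periodograms for days 1–10 and 19–28, and we will report the fraction rhythmic in each, provided controls pass and knockouts still run enough to score. Because reports from other laboratories are mixed, we will check the prediction against simultaneous motion records and a parallel group without wheels.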